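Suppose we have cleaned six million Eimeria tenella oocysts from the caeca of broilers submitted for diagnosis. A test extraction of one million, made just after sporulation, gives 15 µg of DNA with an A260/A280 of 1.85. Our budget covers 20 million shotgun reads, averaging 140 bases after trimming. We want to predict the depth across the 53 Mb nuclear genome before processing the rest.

The yield is thirty times too large. A sporulated oocyst holds eight nuclear genomes, so a million contain only about 0.5 µg.

Reads sample whatever DNA is present. With nuclear mass N, organellar mass O and foreign mass C, the nuclear fraction is roughly f = N/(N + O + C), and depth = reads × length × f ÷ genome size. Assuming purity predicts 53×, but here f is at most about 0.03, giving under 2×.

Which term can change? N is fixed once sporulation ends. O is only about 6% of parasite DNA, so it gives no reason to hurry. That leaves C, host and bacterial DNA that probably decays during storage. Because C dominates, most of the improvement comes in the following weeks.

Therefore, agitate the remaining oocysts, unfrozen, in 2% potassium dichromate at about 21°C until five weeks after harvest, then wash, bead-beat and extract. Neither the mechanism nor the best duration is established, so look for a plateau in weekly qPCR of nuclear copies per nanogram, and measure f by pilot sequencing.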